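A sparse spectrum after ketone labelling is easily mistaken for an underdosed reaction. Yet tagging natural organic matter with ammonium acetate and cyanoborohydride works best at an intermediate dose, and an overdose looks much the same as a shortage. The cause is unknown. A poor yield alone never shows which way to adjust.

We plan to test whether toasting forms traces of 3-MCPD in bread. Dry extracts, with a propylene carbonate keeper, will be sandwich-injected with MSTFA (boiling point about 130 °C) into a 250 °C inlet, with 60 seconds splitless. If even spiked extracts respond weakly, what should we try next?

This reaction starts at the top of its usual range, where further forcing may only help competing losses. Inlet heat is the counterpart of the reagent dose, and probably drives MSTFA out before silylation ends. Real formation in toast could go unseen. Results elsewhere are mixed, so check whether a cooler liner, which should retain the reagent, helps:

1. Prepare a reference by heating equal volumes of standard and MSTFA, sealed, at 70 °C for 60 minutes.
2. Co-inject standard at 70, 100, 150 and 250 °C. Response may peak near 100 °C, at about a third of the reference for equal injected amounts.
3. If possible, ramp from 60 to 250 °C at 2 °C/s with 120 seconds splitless, which can give about half.
4. Adopt the strongest repeatable setting, and retest the spikes.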